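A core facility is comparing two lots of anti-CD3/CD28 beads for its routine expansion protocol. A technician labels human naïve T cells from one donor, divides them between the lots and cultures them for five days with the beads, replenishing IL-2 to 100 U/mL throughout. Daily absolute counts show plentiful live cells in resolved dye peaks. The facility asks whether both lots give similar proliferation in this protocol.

Beads and IL-2 remain present for the entire culture.

1. When would these cells need IL-2 added together with IL-2 and CD25 blockers?

That combination serves measurements of programmed division after stimulus withdrawal, where blockade alone kills the cells needed for late estimates.

2. Does that apply here?

It does not. Nothing is withdrawn, and IL-2-driven growth is part of the performance being assessed.

3. How should the technician proceed?

Keep the medium unchanged. Compare the lots' live yields and mean division numbers, weighting each generation i by its live count divided by 2^i.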